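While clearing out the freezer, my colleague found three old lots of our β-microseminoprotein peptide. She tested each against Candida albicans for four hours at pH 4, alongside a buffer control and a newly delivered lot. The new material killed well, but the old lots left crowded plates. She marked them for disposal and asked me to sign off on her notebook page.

I would hold on to those vials. The new lot shows that the assay works, but it cannot distinguish ruined peptide from inhibited peptide. Trace calcium probably binds stored material, and EDTA can restore killing. She should premix each lot with equimolar EDTA and count survivors against an EDTA-only control, because the chelator itself can inhibit fungi. Lots that recover should be kept and labeled accordingly. I would approve disposal only for those that keep failing, even with double the EDTA, when the new lot kills and the matching chelator control is harmless.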